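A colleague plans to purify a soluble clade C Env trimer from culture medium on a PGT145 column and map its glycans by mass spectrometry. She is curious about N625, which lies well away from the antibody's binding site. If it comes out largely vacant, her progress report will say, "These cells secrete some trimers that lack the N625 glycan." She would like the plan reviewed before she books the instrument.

Purification matters when an occupancy figure is meant to represent everything the cells secrete. With BG505 trimer, PGT145 capture gives values more than 20% higher at a few sites, even distant ones, than tag capture followed by size exclusion. A claim about her whole harvest would therefore call for both routes.

Her sentence, however, says only that some trimers lack the glycan. Every trimer in her eluate came from the medium, and nothing the column left behind can undo that. She should book the instrument and proceed with the single purification.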